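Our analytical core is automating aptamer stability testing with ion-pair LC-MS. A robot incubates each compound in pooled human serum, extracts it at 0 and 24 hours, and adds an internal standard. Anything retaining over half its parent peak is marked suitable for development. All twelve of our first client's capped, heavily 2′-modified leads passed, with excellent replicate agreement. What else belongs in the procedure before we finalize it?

Change the plate layout to include more sera, early samples and a clinical reference. However precise the detector, the result depends on the pool's nucleases. Another human serum could shorten these half-lives more than tenfold and separate leads that now look identical. Your internal standard does not correct for this.

Assign separate blocks to three or more independent human sera without heat inactivation. In every block, include a validated aptamer such as the pegaptanib oligonucleotide, matching PEG status, end protection, concentration and serum fraction. Incubate at 37 °C. Program a prequenched zero and stops at 5, 15, 30, 60, 120, 240, 480 and 1,440 minutes.

Fit normalized parent area to exp(−kt). For each serum, report the half-life, 0.693/k, and its ratio to the reference's. Give lower bounds where over half survives, and seek a harsher serum if nothing decays. Bank the most reactive one.

Advance leads that at least match the reference there and last adequately elsewhere. Tell clients that this criterion is provisional, and rerun borderline compounds independently.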